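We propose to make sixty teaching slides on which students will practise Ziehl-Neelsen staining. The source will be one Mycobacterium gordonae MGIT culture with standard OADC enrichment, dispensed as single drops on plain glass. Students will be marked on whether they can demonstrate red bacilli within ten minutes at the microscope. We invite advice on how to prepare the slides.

The marking assumes that what you put on a surface will still be there after someone else has washed it. A hold that is adequate during preparation can fail in a new liquid, and the missing material then passes for a weak response. Cultured intestinal glands, for example, can detach in magnesium-free washes, probably because their adhesion needs magnesium, and the hormone signal falls.

Your smears face stain, acid-alcohol and water. With customary heat fixation, many bacilli will wash away, and a student who stains correctly could fail for having nothing to find.

Please specify heat followed by UV-C. Heated albumin alone holds these smears poorly, but irradiation makes the albumin already in your broth stick effectively. Spread 30–50 µL over a 1 cm circle, dry completely, and heat at 65°C for 2 hours. Expose the slides uncovered and face up under a closed cabinet's germicidal lamp for at least 4 hours. Don't assume that this sterilises them, and stain three yourself to confirm plentiful red bacilli before class.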